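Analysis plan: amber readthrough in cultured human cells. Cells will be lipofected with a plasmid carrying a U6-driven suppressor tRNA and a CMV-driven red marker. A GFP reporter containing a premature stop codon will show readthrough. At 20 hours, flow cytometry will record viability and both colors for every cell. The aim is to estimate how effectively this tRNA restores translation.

The primary outcome will be the GFP-positive percentage of all live cells, compared with a tRNA-only plasmid at equal copy number, using promoterless filler. A strong Pol II cassette sharing a plasmid with a Pol III gene can reduce this percentage severalfold, even below 2%, in tandem or convergent orientation. Marker positivity and brightness among GFP-positive cells will be reported separately, because both can look normal despite the loss. Since evidence for this effect is limited, our comparison will decide: if the combined plasmid underperforms, we will judge the tRNA from the tRNA-only plasmid.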